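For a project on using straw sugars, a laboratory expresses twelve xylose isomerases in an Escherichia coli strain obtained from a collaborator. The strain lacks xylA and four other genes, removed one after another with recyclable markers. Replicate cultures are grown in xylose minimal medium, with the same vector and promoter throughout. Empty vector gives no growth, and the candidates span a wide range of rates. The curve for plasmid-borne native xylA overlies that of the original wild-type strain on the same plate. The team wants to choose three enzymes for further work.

**Question 1. Under what circumstances can growth give a false picture of enzymes like these?**

It can mislead when something else in the host becomes limiting first. Several rounds of marker recycling may rearrange a chromosome, and additional deletions may carry costs of their own. All reasonably active enzymes then yield the same depressed rate. Because the native control is slowed too, mediocre candidates appear to equal it. A host showing that pattern should be remade with only the required deletions.

**Question 2. Does this team have that problem?**

It does not. The deciding observation is that native xylA reproduces the wild-type curve in the same medium. The rescued rate divided by the wild-type rate is therefore close to one, whereas a growth-limiting background would pull it well below one. The wide spread among candidates confirms that the assay distinguishes good performers from poor ones. A new host would cost time without solving anything, so the team should proceed with the data it has.

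**Question 3. How should the three enzymes be chosen?**

First, correct the OD readings for the blank and identify each culture's exponential phase. Second, regress ln(OD) on time over that interval to obtain the growth rate µ. Third, average the replicates and express each candidate as µ(candidate)/µ(native xylA), with its uncertainty. Fourth, order these values and provisionally take the highest three, counting candidates as tied where the replicates cannot separate them. If a tie matters, measure isomerase activity in cell extracts, since even healthy cells stop growing faster once they have enough enzyme. Finally, measure the desired product and any by-products before committing, as a somewhat slower strain may convert sugar more usefully.

The resulting order describes performance with this vector and promoter. If the application calls for fewer gene copies, the team should confirm its choices at that dosage.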